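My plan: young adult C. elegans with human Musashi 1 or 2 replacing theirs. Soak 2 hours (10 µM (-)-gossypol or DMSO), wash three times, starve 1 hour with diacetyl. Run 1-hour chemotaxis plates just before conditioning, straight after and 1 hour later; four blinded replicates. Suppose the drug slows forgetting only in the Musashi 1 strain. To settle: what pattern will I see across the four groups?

Let's first fix the direction of the readout. Naive worms approach diacetyl, starvation with the odour reduces that attraction, and forgetting brings it back. Slower forgetting therefore means a lower chemotaxis index at the final test.

A sick worm could also score low by failing to reach the odour, so we should consider gossypol toxicity. Immediate impairment would show in our preconditioning plates, which come after the soak. Delayed impairment could escape that check, but we would expect it in both drug-treated strains. To mimic the proposed result, it would have to appear hours after a brief, washed-out exposure, be strong enough to stop worms crossing a plate in an hour, and affect only the Musashi 1 strain. That is unlikely, and we can check for worms stranded at the origin as we count.

We also need both human proteins to support forgetting. If Musashi 2 failed to replace the worm protein, that strain would retain the memory even in DMSO, leaving little for the drug to slow. Their conserved RNA-binding domains make rescue plausible, and our vehicle groups will show directly whether attraction returns.

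On your supposition, we should see all four groups start with similarly high indices, roughly 0.7 to 0.9, and all fall to similarly low values straight after conditioning. An hour later, Musashi 1 with DMSO, Musashi 2 with DMSO and Musashi 2 with gossypol should have recovered part of their attraction, to about the same extent. Musashi 1 with gossypol should stay lower, nearer its freshly conditioned value. The deciding comparison is whether the drug reduces recovery more in the Musashi 1 strain than in the Musashi 2 strain.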